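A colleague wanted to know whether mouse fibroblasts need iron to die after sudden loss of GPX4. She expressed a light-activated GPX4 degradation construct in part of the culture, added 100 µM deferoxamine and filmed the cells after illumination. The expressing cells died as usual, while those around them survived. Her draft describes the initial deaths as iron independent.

That conclusion is premature. Deferoxamine enters cells poorly, so it can stop death spreading while leaving rapidly triggered cells unprotected, even after hours of pretreatment. She should repeat the experiment with membrane-permeable 2,2′-bipyridyl at 100 µM, present from before illumination onward, and count expressing cells separately from neighbors. Rescue of the expressing cells would support iron dependence, especially if ferrostatin-1 also protects them. Evidence for this difference is limited and varies between labs, so she should compare both chelators in her fibroblasts, with an unlit bipyridyl well to check toxicity.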